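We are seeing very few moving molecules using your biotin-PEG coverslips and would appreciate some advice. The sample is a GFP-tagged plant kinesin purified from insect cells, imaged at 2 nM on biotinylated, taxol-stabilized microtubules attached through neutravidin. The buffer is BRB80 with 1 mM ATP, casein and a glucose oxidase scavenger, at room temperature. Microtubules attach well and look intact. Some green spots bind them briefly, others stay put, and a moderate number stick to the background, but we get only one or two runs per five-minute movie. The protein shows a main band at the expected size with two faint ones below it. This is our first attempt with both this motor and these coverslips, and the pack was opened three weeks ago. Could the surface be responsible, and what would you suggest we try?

The surface could contribute, but the motor is the likelier cause. Good microtubule attachment shows that the biotin and neutravidin are working, and brief binding with rare runs is typical of an autoinhibited or weakly processive kinesin. We suggest trying the following in order:

1. Run a gliding assay, attaching the motor through an anti-GFP antibody. Smooth gliding points to autoinhibition or low processivity. In that case, try 10 to 20 nM motor and a lower ionic strength buffer such as BRB12. Keep the stock concentrated and dilute just before loading each chamber, since weak dimers may persist only briefly at nanomolar concentrations. Your kinesin may not need this, so compare run counts with a sample diluted an hour earlier. If runs remain rare, try a dimeric construct lacking the tail. Some plant kinesins are naturally nonprocessive.

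2. If gliding is poor, suspect inactive motor, which would also explain the static spots. Use fresh Mg-ATP and enrich active motors by microtubule binding and ATP release. An anti-GFP blot will show whether the faint bands are tagged fragments.

3. Test the surface by comparing 2 nM motor without microtubules on coverslips from the opened pack and a fresh one. PEG coatings deteriorate in humid air, and sticking depletes the motor. If the opened pack is worse, block with 1% Pluronic F-127 or replace it, and store opened packs desiccated at −20 °C.

If you can borrow a proven kinesin-1 such as K560-GFP, run it first, since good motility clears both surface and buffer at once.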